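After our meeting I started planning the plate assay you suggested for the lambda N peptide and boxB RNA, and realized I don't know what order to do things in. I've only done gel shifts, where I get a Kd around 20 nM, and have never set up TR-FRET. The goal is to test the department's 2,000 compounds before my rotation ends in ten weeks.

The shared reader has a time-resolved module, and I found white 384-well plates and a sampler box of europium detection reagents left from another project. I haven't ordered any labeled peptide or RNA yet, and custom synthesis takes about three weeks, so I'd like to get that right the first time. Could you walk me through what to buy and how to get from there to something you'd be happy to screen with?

I'd use FLAG-tagged N peptide, a short Cy5-labeled boxB hairpin and europium anti-FLAG, keeping the binding sequences that work in your gel shifts. With a basic peptide and RNA, streptavidin on either partner can give a bright signal that inhibitors barely displace. That may not hold for N/boxB, but reordering would cost three weeks.

1. Order this week. Get 1 to 2 mg of peptide at 95% purity, with FLAG at the C-terminus through a short PEG spacer, and about 10 nmol delivered of HPLC-purified 5′-Cy5 RNA. Add unlabeled peptide, unlabeled boxB, and a nonbinding loop mutant and arginine-substituted peptide, each with and without label. A 3′-Cy5 boxB is useful insurance against a weak signal.

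2. While waiting, check the sampler for in-date europium anti-FLAG that recognizes C-terminal tags, and secure one lot for about 8,000 wells. Test it on the reader with excitation around 330 nm, emission at 620 and 665 nm, a 60 µs delay and a 400 µs window. Practice dispensing 20 µL if your plates are low-volume, or 40 µL otherwise.

3. In week four, heat and snap-cool the RNA and confirm by gel shift that the tagged peptide binds. Cross-titrate both partners from 1 to 100 nM, starting with 2.5 nM antibody, in 20 mM HEPES pH 7.5, 100 mM KCl, 0.01% Tween-20 and 0.05% RNase-free BSA. Use low-binding tubes because the peptide sticks. Read the 665/620 ratio at 30, 60 and 120 minutes.

4. Choose the lowest concentrations giving about fivefold over no-peptide wells, probably near 20 to 50 nM each. Then titrate the antibody, since excess lowers the signal.

5. In week five, confirm that both unlabeled partners compete to near background, unlabeled mutants don't, labeled mutants stay low and 1% DMSO is tolerated. These tests matter more than brightness. If a mutant signals strongly, add tRNA or more salt, then reconsider RNA length or tag.

6. In week six, run plates split between DMSO and full competition. With Z′ above 0.5 on two days, I'd be happy to screen.

7. Screen in week seven at 20 µM, which takes seven plates per replicate with 32 of each control per plate. Add RNA to compounds first, then the peptide, and the antibody 30 minutes later.

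That leaves three weeks for delays and dose responses. Set aside hits that depress the 620 channel, as they're probably quenchers, and confirm the rest with your gel shift.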